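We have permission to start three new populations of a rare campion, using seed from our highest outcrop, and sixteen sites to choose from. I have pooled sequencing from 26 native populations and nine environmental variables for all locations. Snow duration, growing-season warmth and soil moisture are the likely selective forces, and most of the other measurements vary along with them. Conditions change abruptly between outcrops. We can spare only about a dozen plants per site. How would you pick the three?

Fit nine latent factor mixed models, one for each variable, and combine their effect sizes in a single geometric genomic offset. Putting everything in one model looks more rigorous, but 26 populations cannot reliably apportion effects among snow, warmth and their correlates. In terrain like yours, the coefficient errors can make that offset less useful than ordinary environmental distance. Fitting separately repeats some shared signal, which is probably the cheaper mistake when the real drivers are among your measurements.

First, centre and scale the native environments as X, and transform the sixteen candidates with the same values. Put the allele frequencies in Y, with populations as rows. Filter on quality and frequency only, since restricting the analysis to outliers offers no dependable gain. Use a genetic PCA to choose K.

Next, load LEA in R and run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for k from 1 to 9. Bind the results side by side into B, which has L SNP rows and nine columns.

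Then take each candidate's vector of differences from the high outcrop, d, and calculate dᵀBᵀBd/L. Use the whole of BᵀB, because its off-diagonal entries describe how changes in different variables reinforce or cancel each other. The three smallest offsets are your provisional choices.

Finally, test their stability, as the benefit of separate fits has not been validated in real introductions. Leave out each population in turn. Also rank by squared Euclidean distance and by a joint fit to the leading environmental components, retaining roughly 95% of variance and projecting the candidates onto them. Keeping all components would just recreate the original joint fit. Have most confidence in sites that rank well throughout.

An extreme source like yours suits this approach. However, the scores are not probabilities, and they ignore inbreeding depression, which could matter with a dozen founders.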